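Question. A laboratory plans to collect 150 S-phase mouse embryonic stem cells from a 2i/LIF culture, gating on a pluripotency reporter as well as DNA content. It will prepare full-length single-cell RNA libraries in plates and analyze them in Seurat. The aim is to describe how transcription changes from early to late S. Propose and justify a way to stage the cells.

Model answer. Stray differentiated cells might seem the chief risk, but the reporter gate excludes them.

Staging by expression means inferring a state from a proxy. A proxy established in one kind of cell need not hold in another, and software can conceal the failure by supplying a label regardless.

Seurat's built-in lists derive from human tumors, and any cell with negative S and G2/M scores becomes G1. Although zero-centered scores would yield about a quarter G1, more than half should be expected here, probably owing to species or cell-type mismatch. The few S calls represent early S, and the few G2/M calls late S. Trusting them would discard most of the progression under study.

Because S-phase progression markers are largely particular to each system, derive them against replication in the same cells. Separate each cell's chromatin from its RNA with carboxylic acid magnetic beads. Sequence about four million DNA reads, correct against G1 controls, and retain cells with 10–90% of bins replicated. Fit log expression against this score, keeping genes that pass a false discovery rate of 0.05 and reach 1 TPM in at least 20% of cells. Build a diffusion map from them and check that it follows the replication score.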